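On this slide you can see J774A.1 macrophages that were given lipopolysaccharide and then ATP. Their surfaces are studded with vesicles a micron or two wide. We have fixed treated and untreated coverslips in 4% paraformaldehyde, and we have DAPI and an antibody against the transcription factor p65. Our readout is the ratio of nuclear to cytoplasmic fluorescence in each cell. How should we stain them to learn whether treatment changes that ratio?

Permeabilize with ordinary 0.1% Triton X-100 in PBS for about ten minutes, because the antibody has to get into the nucleus. Then wash, block, apply your primary and secondary antibodies with washes after each, and add DAPI. Image both groups at the same settings. Subtract background, and divide the mean nuclear signal by the mean in a ring of cytoplasm just around it.

Now, some of you are worried about those vesicles. You would be right to worry if we were staining their contents and counting them. Large extracellular vesicles come off fixed cells at detergent levels far below this one. For that job you would use only 0.0015% SDS with 0.0006% Triton, and you might still lose about half.

But look at what goes into our ratio. Both measurements come from within the cell body, which stays on the glass whether or not its vesicles do. Cutting the detergent would protect something we aren't measuring, and it could leave the nuclei poorly labeled. So use the standard protocol, and compare the ratios as you normally would.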